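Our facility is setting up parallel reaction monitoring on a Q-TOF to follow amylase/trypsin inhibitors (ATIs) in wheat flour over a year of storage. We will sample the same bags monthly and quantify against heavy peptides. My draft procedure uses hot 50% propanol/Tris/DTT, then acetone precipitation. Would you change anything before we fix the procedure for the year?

Use 50 mM ammonium bicarbonate, pH 7.8, at every time point. Treat 50 mg flour with two successive 0.5 mL portions, each for 30 minutes at room temperature, and vacuum-dry the pooled supernatants for your digest.

Your draft can deliver almost all the bulk protein yet less ATI, since 0.19, 0.53 and WASI fall short while CM types gain little or nothing. Neither high resolution nor heavy peptides can restore missing protein. Reports on extraction disagree, so verify the choice for each ATI by preparing your starting flour both ways in replicate.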